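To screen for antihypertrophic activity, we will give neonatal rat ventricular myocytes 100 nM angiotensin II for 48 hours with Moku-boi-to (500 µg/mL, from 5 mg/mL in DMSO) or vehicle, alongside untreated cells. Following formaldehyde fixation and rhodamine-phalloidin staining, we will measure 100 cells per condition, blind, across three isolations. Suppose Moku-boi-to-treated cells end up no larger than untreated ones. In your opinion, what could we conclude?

Your dilution deserves a look first. Going from 5 mg/mL to 500 µg/mL is only tenfold, so the cells would spend 48 hours in 10% DMSO, roughly 1.4 M and about a hundred times the usual 0.1%. That imposes severe osmotic stress, disturbs membranes and actin, and will probably kill or detach many myocytes. Survivors are likely to be retracted, and staining washes will remove loosely attached cells, leaving you to measure a selected remnant.

A matched vehicle would suffer similarly, so angiotensin plus vehicle would probably show no hypertrophy to inhibit. If the vehicle contained less DMSO, the solvent effect would be credited to the medicine. The extract might also shrink cells itself, but that uncertain effect is secondary to the solvent damage and cannot be separated from it here.

You therefore could not conclude that Moku-boi-to is antihypertrophic, as DMSO toxicity is the likeliest explanation for the small cells. Use an aqueous preparation, or a stronger stock and lower dose, keeping DMSO at about 0.1% in every group. Then confirm that angiotensin enlarges vehicle-treated cells, and include extract-only wells and a viability measurement.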